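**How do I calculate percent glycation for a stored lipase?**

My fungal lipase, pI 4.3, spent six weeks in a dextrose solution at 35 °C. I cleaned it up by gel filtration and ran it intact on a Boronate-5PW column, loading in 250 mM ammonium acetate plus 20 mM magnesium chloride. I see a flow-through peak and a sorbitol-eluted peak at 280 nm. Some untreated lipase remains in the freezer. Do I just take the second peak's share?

That ratio is right, but your buffer may push it too high. At that salt level, especially with magnesium, acidic proteins can be retained without any sugar attached. Thaw the untreated lipase and run both samples in plain 100 mM ammonium acetate at pH 8.6. Lower the salt to minimize untreated binding, stopping before replicates become erratic. Use about 400 mM sorbitol for complete release. Most glycated protein should still bind, but evidence across enzymes is thin, so examine both peaks by mass spectrometry. Report the untreated percentage too.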